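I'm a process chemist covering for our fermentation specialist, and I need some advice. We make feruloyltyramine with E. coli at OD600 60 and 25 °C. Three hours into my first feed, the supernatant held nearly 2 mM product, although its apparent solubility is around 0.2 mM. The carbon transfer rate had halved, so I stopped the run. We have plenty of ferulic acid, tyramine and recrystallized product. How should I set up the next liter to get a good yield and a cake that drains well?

Those readings arise because the cells keep making product before any solid has formed. It accumulates in solution, respiration falls, and then precipitation pulls the concentration down. You probably stopped a normal run.

Repeat it without adding your recrystallized material. A chemist would naturally seed at this supersaturation, and doing so does flatten the peak and assist recovery. In this broth, though, pure or crude seed tends to produce a solid that blocks the filter. You would still get the initial respiratory drop, and no extra product.

1. Express the enzymes in defined salts medium and maintain pH 7. Your density and temperature are suitable.
2. Supply ferulic acid at about 5 mM/h, with tyramine at 5.5 mM/h.
3. Keep feeding through the peak of 1.4–2 mM. The concentration should return to about 0.2 mM once the product nucleates.
4. Give carbon transfer between half an hour and five hours to recover. If it remains depressed and substrate accumulates, the cells are failing. Use a slower feed if this happens early, and harvest if it happens late.
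5. At each sampling, assay the supernatant and a whole-broth aliquot dissolved in pH 11 buffer. The difference is your precipitate.
6. Draw the fresh broth through 16–40 µm sintered glass under vacuum. Do not leave it over a long weekend, since more than two days in the cold hampers filtration.
7. Rinse once or twice with 30–50 mL of 2% HCl and dry. Measure filtrate loss and purity by mass and HPLC area, aiming for under 0.5% loss and over 95% mass purity.

The evidence on seeding is sparse and does not cover small doses, sieved seeds or late addition. Explore those only if this plan fails, using an unseeded control and comparing filtration time and recovery. Check any other amide separately, because coumaroyltyramine and caffeoyltyramine can clog even without seeds.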